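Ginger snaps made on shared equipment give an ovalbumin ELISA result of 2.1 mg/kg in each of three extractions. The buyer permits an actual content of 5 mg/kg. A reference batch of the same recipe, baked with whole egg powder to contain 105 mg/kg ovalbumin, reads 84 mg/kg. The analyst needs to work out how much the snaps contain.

Bake references bracketing the limit, at 0, 2.5, 5, 10 and 25 mg/kg of finished snaps, and assay them alongside the sample. The need follows from reading = content × recovery, where recovery can itself depend on content. Dividing by 0.80 gives 2.6 mg/kg, but if trace recovery is half that, the content is about 5.3, however well replicates agree. That halving is plausible, though thinly documented, so measure it. Between references with contents c1 and c2 and readings y1 and y2, reading y gives c1 + (y − y1)(c2 − c1)/(y2 − y1). Hold the lot meanwhile.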